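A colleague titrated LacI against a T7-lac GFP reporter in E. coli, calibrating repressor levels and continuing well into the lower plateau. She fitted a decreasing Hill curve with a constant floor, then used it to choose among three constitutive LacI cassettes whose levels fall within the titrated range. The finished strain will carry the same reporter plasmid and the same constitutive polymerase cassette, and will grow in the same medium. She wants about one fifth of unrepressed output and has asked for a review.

Most people would fit a Hill curve with a free floor and read off the required repressor level, just as she did. Here that is the right approach.

A constant floor becomes misleading when it is carried to another T7 core or polymerase level. The leak remaining at saturating repressor is proportional to drive, meaning polymerase level divided by the core's activation constant, so changing either moves the floor. Her finished strain keeps the reporter plasmid, polymerase cassette and growth conditions used in the titration. Drive is therefore fixed, and her fitted floor already includes the leak that strain will have. Splitting it into background and a drive-dependent term would change no prediction.

She should proceed with:

G = floor + (top − floor) / [1 + (R/K)^n]

Here R is LacI level, K is the midpoint and n is the steepness. After checking the residuals on a log scale and confirming that her target lies above the floor, she can evaluate G for each cassette and pick the one nearest one fifth of the top. A measurement of the finished strain completes the job.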